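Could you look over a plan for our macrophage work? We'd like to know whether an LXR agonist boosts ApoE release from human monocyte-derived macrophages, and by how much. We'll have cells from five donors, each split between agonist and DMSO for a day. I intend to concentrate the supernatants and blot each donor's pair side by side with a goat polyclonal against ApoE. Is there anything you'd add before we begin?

I'd add a test of whether both conditions are detected equally well. With the monoclonal WUE-4 and ApoE3 from Huh-7.5 hepatoma cells, sialic acid on the protein reduces the blot signal, even after SDS-PAGE. That doesn't establish the same for macrophages and your polyclonal, but a different antibody is no guarantee of safety. Pairing by donor won't help if the agonist itself changes sialylation, since extra sialic acid could hide part of an increase.

Here is the plan.

1. Take replicate portions of concentrated agonist and DMSO supernatants.
2. Incubate half of each set with neuraminidase, which removes sialic acid, and the rest with buffer alone, for 60 minutes at 37°C.
3. Run each donor's portions on the same blot, checking that the enzyme converts any slower bands to a faster one.
4. Sum every ApoE band per lane, and compute agonist/DMSO separately with and without enzyme.

If those ratios differ by more than the replicates scatter, sialylation is affecting your comparison. In that case, digest both conditions from all five donors and take your fold changes from those lanes.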